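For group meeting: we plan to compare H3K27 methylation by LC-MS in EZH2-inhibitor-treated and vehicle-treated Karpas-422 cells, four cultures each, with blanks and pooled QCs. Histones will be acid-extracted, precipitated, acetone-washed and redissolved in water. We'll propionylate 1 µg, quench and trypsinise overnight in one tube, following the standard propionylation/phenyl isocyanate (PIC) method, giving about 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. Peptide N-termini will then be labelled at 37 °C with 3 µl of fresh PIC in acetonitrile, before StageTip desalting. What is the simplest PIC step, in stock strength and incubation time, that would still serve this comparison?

We can start with what the PIC has to label. A microgram of histone, cut only after arginine once the lysines are blocked, yields roughly a nanomole of peptide N-termini. A 1% solution by volume is about 90 mM, so 3 µl supplies around 275 nmol. That looks extravagant and invites us to dilute it or shorten the incubation.

However, everything added earlier is still in the tube. Triethylamine is tertiary and won't form a stable urea, but water steadily destroys isocyanate, and leftover hydroxylamine from the standard quench competes efficiently for it. The usual quench contributes about 80 nmol, so our real excess is only a few-fold. A 1% stock covers that, whereas 0.1% might be largely consumed before labelling the peptides. Acid carried over from extraction could suppress labelling by protonating the amines, but after acetone washing, with 100 mM buffer at pH 8.5, we have little reason to expect it.

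Could poor labelling pass for the inhibitor's effect? It would lower the labelled K27me3 peak, just as EZH2 inhibition should. But we will express each methyl state as a share of all forms of the same H3 27–40 peptide, and they all react through the same N-terminal amine. A modest shortfall should largely cancel, while a serious failure would depress the whole family. True inhibition should instead move signal towards the less methylated forms. Differences in ionisation among those forms apply to both groups, and our pooled QCs will reveal instrument drift.

A shorter incubation might well suffice, but establishing that would cost more than the unattended minutes it saves on eight samples, and a weaker stock is no easier to prepare. We'll use 3 µl of fresh 1% v/v PIC in acetonitrile, added once, for 60 minutes at 37 °C, then acidify and StageTip as usual. We can be quite sure this ordinary version will serve the comparison, and it needs no optimisation series beforehand.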